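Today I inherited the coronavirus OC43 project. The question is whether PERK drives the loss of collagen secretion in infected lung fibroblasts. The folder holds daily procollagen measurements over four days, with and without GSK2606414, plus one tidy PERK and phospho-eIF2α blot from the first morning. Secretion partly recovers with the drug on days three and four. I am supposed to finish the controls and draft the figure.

The usual approach is to show PERK inhibition once and assume that IRE1α holds steady or compensates, but that would miss a delayed fall. In Zika-infected A549 cells, this compound can partly reduce IRE1α phosphorylation at 48 and 72 hours despite sparing it at 24, and titration offers no established way around that. The evidence is slim and concerns another system, so I must measure direction and timing in my fibroblasts.

Above all, I need PERK, phospho-IRE1α and total IRE1α from all four days. I'll collect mock, infected and tunicamycin-treated cells, each with and without drug, in three independent runs, and include a loading control. ATF4 and spliced XBP1 will count only where infected vehicle samples show them, since they can disappear while the sensors are still phosphorylated.

With R as phosphorylated over total IRE1α, I'll calculate daily inhibition as 100 × (1 − R with drug / R with vehicle) and run paired tests on log R. I'll also plot totals, because losing protein inflates R.

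If IRE1α changes, I'll titrate on that day and read both sensors. Without a selective dose, my collagen claim needs PERK depletion.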